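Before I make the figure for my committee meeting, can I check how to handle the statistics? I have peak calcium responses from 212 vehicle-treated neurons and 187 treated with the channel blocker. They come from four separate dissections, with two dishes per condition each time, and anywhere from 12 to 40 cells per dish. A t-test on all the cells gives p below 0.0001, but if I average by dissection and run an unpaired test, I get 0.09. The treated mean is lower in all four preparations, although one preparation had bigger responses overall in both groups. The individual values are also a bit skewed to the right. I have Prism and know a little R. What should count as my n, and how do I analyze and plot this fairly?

Your n is four, the independent dissections, because cells from one preparation are not independent. However, your unpaired test ignores the matching, so that one large preparation can hide a consistent effect.

Log-transform the cell values to handle the skew, average within each dish, then average the two dishes. Run a two-tailed paired t-test on the four pairs in Prism, and back-transform the difference to report a percent reduction with its 95% confidence interval. If any peaks are zero or negative, use untransformed means. A mixed model in R is an alternative, but should give a similar answer.

Make a SuperPlot, with faint individual cells colored by dissection and the four pairs of means overlaid and joined by lines. Give the cell, dish and dissection counts in the legend.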